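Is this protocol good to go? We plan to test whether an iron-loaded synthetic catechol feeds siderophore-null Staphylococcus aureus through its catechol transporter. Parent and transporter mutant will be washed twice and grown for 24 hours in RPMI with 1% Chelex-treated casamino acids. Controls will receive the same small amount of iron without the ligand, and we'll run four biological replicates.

Most people would ask whether the iron arriving with your compound explains any benefit, but your controls match it.

I'd look instead at the assumption that leaving out a reagent leaves out its activity. Other ingredients can smuggle that activity in, so the blank responds and the real addition seems weak. In reconstituted translation mixtures, an omitted kinase keeps working because it contaminates the other proteins.

Your likely source is the casamino acids, which can contain catechol-like iron carriers. Chelex takes out metals, and you can't count on it to take out these ligands. They could deliver your control iron to the parent while the mutant fails, hiding your compound's benefit or producing a strain difference that you wrongly credit to it.

So check the "no ligand" control first. Grow both strains without your compound, with and without the supplement, each with and without about 20 µM FeCl₃. If the supplement favours the parent and excess iron evens things out, move to plain RPMI or a validated purified amino acid mixture. Then subtract each strain's density without compound from its density with it. Credit the transporter only if that gain shrinks in the mutant and returns with complementation.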